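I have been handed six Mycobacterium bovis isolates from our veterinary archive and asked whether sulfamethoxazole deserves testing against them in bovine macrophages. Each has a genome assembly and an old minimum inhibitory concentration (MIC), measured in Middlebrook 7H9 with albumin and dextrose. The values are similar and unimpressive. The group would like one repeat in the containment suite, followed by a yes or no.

A quick repeat could make me reject a drug that works on some isolates inside cells. 7H9 lacks vitamin B12, which host cells appear to supply. In M. tuberculosis, B12 represses the methionine synthase MetE, leaving B12-dependent MetH to recycle methylfolate. If MetH is defective, folate becomes trapped and sulfonamide MICs can fall a hundredfold or so. The trapping is inferred even in that species, so I need to test whether my isolates respond to B12.

First I will check each metH for truncations. I will add a MetH-intact reference and, if one exists, a matched complemented control.

My base will be 4.7 g/L 7H9 with 5 g/L albumin, 2 g/L dextrose, 0.85 g/L NaCl, 0.2% glycerol and 0.05% tyloxapol. The essential step is to run every strain three ways: unsupplemented, with B12, and with B12 plus 1 mM L-methionine. I will start at 1 µM cyanocobalamin, protected from light, and titrate until the MIC stops moving.

Each series will cover about 0.03–64 µg/mL in twofold steps, with roughly 10,000 washed cells per well. I will read viability with MTT after seven days at 37°C. Every strain and condition needs drug-free wells, since B12 alone can starve a defective strain of methionine. If those wells fail to grow, I have no MIC to report.

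Then I will divide the MIC without B12 by the MIC with it. I expect large ratios only where MetH is defective. If sensitization survives added methionine, simple starvation is an unlikely explanation.

Finally, I will count colonies from treated and untreated macrophages at 0 and 72 hours, keeping ordinary 10% fetal bovine serum as a B12 source and using both genotypes if I find them. A general yes requires activity against MetH-intact isolates, and even that would not establish efficacy in animals.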